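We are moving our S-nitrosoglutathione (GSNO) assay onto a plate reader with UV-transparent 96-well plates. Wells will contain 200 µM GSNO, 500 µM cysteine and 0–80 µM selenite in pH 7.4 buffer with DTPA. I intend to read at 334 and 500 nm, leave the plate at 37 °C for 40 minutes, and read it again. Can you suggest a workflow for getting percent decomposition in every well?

Use kinetic mode. From roughly 10 µM selenite upward, GSNO can disappear in minutes, and secondary products then restore part of the signal. A 500 nm reference does not cancel them, so exhausted wells could look half reacted at 40 minutes.

1. Read GSNO alone, dispense selenite, and start with cysteine. Keep additions small.
2. Measure 334, 480 and 500 nm every 30 seconds for 30 minutes, starting only as many wells as you can read that quickly.
3. For each well, calculate buffer-blanked A334 − A500 and take that well's own minimum. Percent decomposition is 100 × (1 − minimum/start). Record its time, and mark rebounding wells as lower bounds.
4. Scan representative wells around the minimum to see whether the GSNO band is gone. Rising raw A480 flags products.
5. Compare doses by the half-time of the decline alone.

Include wells with 0.5–3 µM selenite, without selenite, and without GSNO. The last reveal interference but may not be subtractable. Keep your two-read protocol only for conditions whose traces show no product signal.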